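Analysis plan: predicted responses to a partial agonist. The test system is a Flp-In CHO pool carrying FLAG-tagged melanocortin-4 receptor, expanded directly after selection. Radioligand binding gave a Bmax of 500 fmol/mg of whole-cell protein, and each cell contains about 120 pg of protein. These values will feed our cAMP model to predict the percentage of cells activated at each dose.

The mean is M = 0.602 × 500 × 120, or about 36,000 receptors per cell. The distribution's shape will be treated as unknown. Selection guarantees only resistance, and some receptors range from undetectable to very high even after single-site integration. Assuming uniformity could therefore exaggerate the percentage activated.

1. Pending measurement, we will cross negative fractions f of 0, 0.25 and 0.5 with expresser coefficients of variation c of 0.35, 0.8 and 1.5. These are stress tests, since no typical spread is established.

2. Expressers will be drawn from a lognormal with mean m = M/(1 − f), σ² = ln(1 + c²) and μ = ln(m) − σ²/2. Negatives will receive zero and then a small count, because undetectable receptor may still signal.

3. If conclusions differ between scenarios, anti-FLAG flow cytometry will be required, with parental cells setting the threshold. We will stain chilled live cells if the radioligand reaches only surface sites, and permeabilised cells otherwise.

4. We will then resample background-corrected intensities scaled to M, checking that the simulation reproduces the mean, negative fraction and upper tail.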